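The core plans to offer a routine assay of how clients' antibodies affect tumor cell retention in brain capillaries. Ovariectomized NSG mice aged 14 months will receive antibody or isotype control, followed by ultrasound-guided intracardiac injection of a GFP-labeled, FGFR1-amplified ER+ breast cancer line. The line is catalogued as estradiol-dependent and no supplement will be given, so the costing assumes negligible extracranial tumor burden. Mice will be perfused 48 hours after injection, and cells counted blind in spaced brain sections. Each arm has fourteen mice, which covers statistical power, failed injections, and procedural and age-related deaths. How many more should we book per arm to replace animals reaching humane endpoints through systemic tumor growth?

The number you need depends on whether tumor can grow enough to make a mouse ill before it is perfused. I wouldn't rest that on the catalogue description. FGFR1 amplification can support growth under estrogen deprivation, and ovariectomy also increases bone turnover, which can favor skeletal colonization. Since intracardiac injection seeds the whole body and NSG mice offer little immune resistance, extracranial disease would be a real possibility in a study lasting weeks.

Your mice, however, are perfused at 48 hours. Even with a generous doubling time of 24 hours and no cell death, the inoculum could only quadruple. An injection of, say, half a million cells would become two million, a few milligrams of tissue scattered through the animal. In practice, many injected cells die and the survivors spend much of this period lodged in vessels or crossing their walls. That leaves no time for destructive bone lesions, cachexia or organ failure from growth.

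The treatments don't change this. A client's antibody might stimulate its target, and even an isotype control can engage Fc receptors on the remaining myeloid cells and alter clearance, but the estimate already assumes that every cell survives and divides rapidly. GFP will not provoke adaptive rejection in these mice. An antibody could clump cells and worsen embolism, and anesthesia and cardiac puncture are harder on 14-month-old animals, so some mice may reach humane endpoints within two days. Those would be acute procedural or age-related losses, for which your fourteen already include an allowance.

The risk of losing animals to systemic tumor growth within 48 hours is negligible, even if the line turns out to be estradiol-independent. Book no extra mice and go ahead with fourteen per arm.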